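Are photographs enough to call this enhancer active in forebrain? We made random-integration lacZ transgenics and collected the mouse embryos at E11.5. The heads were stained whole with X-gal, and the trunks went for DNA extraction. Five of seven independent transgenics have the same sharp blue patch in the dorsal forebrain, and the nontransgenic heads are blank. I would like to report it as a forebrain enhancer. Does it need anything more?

A quick whole-mount score can wrongly declare the liver inactive, probably because that organ's own colour and its position beneath the heart disguise the blue. That is why liver negatives need sections, prepared without xylene. You stained isolated heads, however, so neither organ is in view, and your claim is a positive one about forebrain. Ordinary scoring is appropriate, with no routine sectioning needed. Five matching independent embryos exceed the conventional three for random integration. Report forebrain activity in 5/7 by whole mount, and list the trunk organs as unexamined.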